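Can a routine step manufacture the molecule that you end up identifying? When histone proteins are precipitated from basic buffer with acetone, their mass spectra can acquire peaks that look like biological modifications. The likely culprits are reactive compounds formed from acetone in base.

Iron added to support an oxygenase enzyme can also mislead. If the true product is a cyclic peroxide, an isomer of equal mass may be isolated instead, probably because spare iron cleaves the peroxide. The chemistries differ, but both additives do more than their assigned jobs.

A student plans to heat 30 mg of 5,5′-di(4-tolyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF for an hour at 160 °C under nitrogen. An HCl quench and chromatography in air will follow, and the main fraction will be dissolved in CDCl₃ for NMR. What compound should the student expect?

Here too, an aggressive treatment is being trusted with a single task. Energy sufficient for that task may open other routes, depleting the intended product in favour of a convincing relative.

- Hot thiolate corresponds to the basic acetone or spare iron.
- The sulfur-bearing biaryl corresponds to the histone or fragile peroxide.
- A symmetrical spectrum without SMe offers the same false reassurance as a believable mass.

The analogies cannot name the product. That takes a specific, thinly documented fact: these conditions can eject one sulfur from such a biaryl and join the rings through the other. The student should expect mainly the dibenzothiophene. Drawing the disulfide because of the air exposure would then overstate the mass by 32.

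Look first for strongly deshielded bay protons, ortho to the biaryl bond, probably above δ 8. Missing SH signals do not establish a disulfide. Then settle sulfur number, ahead of oxidation state, by soft-ionization accurate mass: M − 62.019 supports dibenzothiophene, M − 30.047 disulfide and M − 28.031 dithiol, where M is the starting mass.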